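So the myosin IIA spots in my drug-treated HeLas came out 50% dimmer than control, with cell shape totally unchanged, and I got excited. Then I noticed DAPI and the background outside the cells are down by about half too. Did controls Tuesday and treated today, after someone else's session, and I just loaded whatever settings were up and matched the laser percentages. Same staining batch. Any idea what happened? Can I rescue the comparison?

Most likely the acquisition settings differed. DAPI, the cell-free background and myosin all falling by the same factor points to the microscope, so for now there's no evidence that the drug changed myosin intensity. Laser percentage is only one of the settings that determine brightness.

Open a raw file from each day with Bio-Formats in Fiji and compare the metadata. Look first at detector gain or exposure time, then pinhole, scan speed, line accumulation, binning, bit depth, objective and emission windows. If everything matches, suspect a dirty objective, the wrong immersion oil or a moved correction collar, especially if the spots also look blurrier. After that, ask the facility to check laser output.

The quickest test is also the rescue. Put Tuesday's control slide back on with today's settings and image a fresh field. If it's also half as bright, you have your explanation. Then clean the objective, load the settings from a Tuesday file and reimage both slides in one session, alternating between them and avoiding previously imaged areas. Slides kept cold and dark should be fine. If the treated slide is still dimmer in every channel side by side, check for differences in mountant or coverslip, and restain spares together if needed.

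If you can't reimage, a documented difference in something linear, such as camera exposure, can be corrected after subtracting the detector offset. Normalising to DAPI or background is only a rough check, because channels can scale differently and the drug could affect DAPI. You can still compare cell shape and, provided pixel size and resolution match, the distribution of myosin, such as the ratio of edge to centre signal. Be careful with spot counts and sizes, since a fixed threshold will lose spots in the dimmer images.

For future runs, save your own configuration and image a control in every session, setting the gain on the brightest sample so that nothing saturates.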